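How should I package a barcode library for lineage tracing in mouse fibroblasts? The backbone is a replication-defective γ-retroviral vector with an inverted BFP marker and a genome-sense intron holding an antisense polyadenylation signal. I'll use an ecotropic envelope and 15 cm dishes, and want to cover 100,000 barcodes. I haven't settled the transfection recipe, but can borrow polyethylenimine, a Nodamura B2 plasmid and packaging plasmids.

Best answer: Check whether anything on that shelf duplicates a job done by your backbone. Doubling up feels like insurance, but protection against something that no longer happens can still charge a premium.

B2 protects against the response to double-stranded RNA, and your intron largely stops that RNA arising. Put together in an ecotropic γ-retroviral system, they give fewer transducing units than the intron does alone. Nobody is sure why, though B2 may stick to the genome and impair packaging. For you, that means thinner coverage per harvest and more risk of losing rare barcodes.

So skip B2 and transfect just the library, packaging and envelope plasmids. Titer a pilot below 20% BFP-positive cells, multiplying the positive fraction by cells seeded and dividing by mL of supernatant, then scale to your coverage. If you're far below a million units per mL, suspect competing splice sites flanking the packaging signal.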